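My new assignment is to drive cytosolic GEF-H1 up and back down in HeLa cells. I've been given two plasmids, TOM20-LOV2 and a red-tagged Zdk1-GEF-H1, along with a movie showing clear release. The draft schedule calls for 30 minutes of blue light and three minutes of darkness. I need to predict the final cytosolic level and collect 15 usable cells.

The anchor is plain TOM20-LOV2, which tends to aggregate. Despite fast LOV2 reversion, I expect cytosolic GEF-H1 to remain elevated at three minutes, though the evidence is too qualitative to say how much.

I'll put moxBFP, with a coiled-coil linker on each side, between TOM20 and LOV2, then pilot dim illumination with over half an hour of darkness. About half the cells may still fail, so I'll record at least 30. I'll count a cell as recovered only if its bleach-corrected cytosolic signal nears baseline and its mitochondria regain cargo.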